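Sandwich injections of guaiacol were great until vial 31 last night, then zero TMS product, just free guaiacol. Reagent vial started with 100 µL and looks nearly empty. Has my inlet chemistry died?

Probably not. It looks as though the reagent level dropped below the needle tip. A sudden change from good conversion to none is typical of missing reagent, whereas a deteriorating liner usually causes a gradual decline. The free guaiacol shows that sample is still being injected and detected.

The volume fits too. Thirty injections at 1 to 2 µL use 30 to 60 µL, and priming, evaporation and the liquid the needle can't reach easily account for the rest.

Compare the early reagent and by-product peaks in runs 30 and 31, if your solvent delay lets you see them. Their disappearance would confirm it. Then put in a fresh vial of reagent and inject a standard, changing nothing else. If the TMS peak returns to its usual size, you're done.

If it doesn't, check these in order:

- The syringe may not be drawing the reagent. Watch a cycle, check the vial position and needle depth, and clean or replace the syringe if it's sticky or partly blocked.
- The reagent may be wet. Heat some with guaiacol standard at 60 °C for 20 minutes and inject that. Poor conversion calls for a new ampoule and dry solvent.
- The liner may be fouled or its wool displaced. If delivery and the vial reaction are both fine, replace the liner and septum.

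For the next sequence, work out the reagent used per injection, including rinses, and load at least twice the total plus the unreachable volume. A conical insert or high-recovery vial reduces that dead volume. On long runs, switch to a fresh capped vial every 20 to 30 injections, since a punctured septum lets reagent out and moisture in. A check standard every ten samples will show where any failure began.

Rerun everything from vial 31 onward, recapping those samples now to limit evaporation. Check the last few before it as well, because a partial reagent draw could have made them read low.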